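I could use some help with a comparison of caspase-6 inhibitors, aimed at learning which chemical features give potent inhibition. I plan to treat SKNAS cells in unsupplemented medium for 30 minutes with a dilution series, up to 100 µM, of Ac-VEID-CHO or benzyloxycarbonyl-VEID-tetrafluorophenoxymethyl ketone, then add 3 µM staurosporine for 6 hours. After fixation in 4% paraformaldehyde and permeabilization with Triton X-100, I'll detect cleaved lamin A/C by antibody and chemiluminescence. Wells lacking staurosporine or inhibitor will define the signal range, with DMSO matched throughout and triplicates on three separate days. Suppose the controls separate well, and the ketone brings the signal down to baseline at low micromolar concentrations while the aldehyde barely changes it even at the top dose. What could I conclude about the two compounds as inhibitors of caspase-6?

Let's draw what lies between adding a compound and losing the lamin signal. The compound must survive in the medium, cross the membrane and inhibit a cytosolic enzyme for six hours. Our readout combines all of those steps.

Now we look at the aldehyde. Ac-VEID-CHO is an established nanomolar inhibitor of purified caspase-6, but it carries two negatively charged side chains and only a small acetyl cap, so we expect very poor entry. Could that explain failure at 100 µM? The free concentration inside would need to be roughly a thousandfold or more below that outside, which is plausible for a charged peptide also exposed to peptidases and aldehyde metabolism. The ketone shares the sequence but has two lipophilic aromatic groups, and it binds irreversibly, so even a trickle can progressively inactivate the enzyme. Our Triton comes after fixation and cannot help delivery.

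We also need to ask what the ketone hits. VEID is not very selective, and at micromolar doses over six hours an irreversible inhibitor could well block caspase-3 and other caspases upstream, preventing caspase-6 activation. That would give us the same baseline signal.

So we can conclude that the ketone blocks lamin cleavage in intact cells and the aldehyde does not, most likely because too little aldehyde gets in. We cannot call the aldehyde a weak caspase-6 inhibitor or credit the ketone's warhead with greater intrinsic potency, especially as the cap changes too. To compare chemical features, we should test both against purified caspase-6, following time dependence and counterscreening caspases-3 and -7. Potent aldehyde inhibition of lamin cleavage in lysate would then point to delivery as the limitation.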